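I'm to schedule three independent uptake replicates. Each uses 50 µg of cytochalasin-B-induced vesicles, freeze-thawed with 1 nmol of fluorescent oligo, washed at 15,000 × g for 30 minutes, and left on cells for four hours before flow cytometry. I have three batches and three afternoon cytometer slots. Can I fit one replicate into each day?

That depends on keeping the wash, and a discarded fraction can carry off the target, as hexane carries off ceramides when lipid extracts are defatted. For that to spoil things, the target must be poorly retained by the separation. Small preps of natural vesicles can lose nearly all their oligo signal in one ultracentrifugation, probably for that reason, which is why they go onto cells unwashed beside a matched free-oligo control.

But mine are cytochalasin-B-induced. These can be recovered at 15,000 × g with measurable cargo, and never need the ultracentrifuge. The wash stays, and the timetable works. Each morning I'll load one batch, wash for 30 minutes, resuspend, and dose the cells along with the usual controls. Four hours later I'll rinse the cells and read them.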